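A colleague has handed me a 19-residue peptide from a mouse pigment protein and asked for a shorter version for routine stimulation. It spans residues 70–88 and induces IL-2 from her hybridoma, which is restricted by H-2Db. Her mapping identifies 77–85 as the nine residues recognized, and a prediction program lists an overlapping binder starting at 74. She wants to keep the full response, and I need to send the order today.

The obvious move is to order the exact nine-residue epitope, 77–85. Is there any reason to keep extra sequence ahead of it?

There would be with MHC class II. That groove is open at both ends, and native residues as far out as P-4 can add severalfold to potency. In that setting I'd keep four upstream residues by default, even if they overlapped another register.

But H-2Db is a class I molecule. Its groove is closed at the ends and normally holds the peptide's own amino and carboxyl termini in conserved pockets. There is no class II-style flank to preserve here, and the long peptide most likely works after being trimmed. An extension would generally hinder direct loading.

So I'll order native 77–85 with free termini. The predicted binder starting at 74 won't be present intact and needs no further attention. I'll run the usual dose curve beside the parent to confirm activity and choose a working concentration, expecting the nine-residue peptide to be at least as potent.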